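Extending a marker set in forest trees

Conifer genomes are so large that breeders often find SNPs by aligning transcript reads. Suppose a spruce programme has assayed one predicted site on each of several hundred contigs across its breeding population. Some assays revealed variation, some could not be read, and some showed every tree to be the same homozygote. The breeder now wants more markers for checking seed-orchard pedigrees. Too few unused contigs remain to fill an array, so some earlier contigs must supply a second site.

It is natural to regard all contigs that gave no marker as equally poor prospects. However, an unreadable assay probably reflects a local obstacle, such as an intron or a variant beneath an oligo, which a second site can escape. A monomorphic result suggests that the alignment contains erroneous reads or a rare haplotype. Because reads span many positions, the same problem can affect other predictions along the contig.

First, classify each earlier result as polymorphic, failed, monomorphic or probably paralogous. Observed heterozygosity above about 0.9 indicates the last group, which should be set aside.

Second, draw on unused and failed contigs with equal priority, avoiding the oligo positions that failed.

Third, turn to monomorphic contigs only when those supplies run out, even if their design scores are excellent. This ordering matters most, since a slot spent on a failed contig returns roughly half as many markers again. Where a monomorphic gene is essential, budget about three assays per marker in place of the usual two.

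Fourth, prefer sites whose minor allele appears in more than two reads, ideally from different trees, and apply this to hand-selected genes too. The benefit of this threshold is unconfirmed, and it shifts the panel towards common alleles.

Fifth, forecast the return. Yield is assay success multiplied by the fraction of working assays that are polymorphic. Apply the first array's yield to unused and failed contigs, and two-thirds of it to monomorphic ones. If that yield were 0.45, then 100 assays should supply about 45 or 30 markers, respectively.

Finally, calculate both rates by category after a pilot or full run, attach binomial confidence intervals and revise the ranking. The supporting evidence is narrow and the mechanism is inferred. Short exons or very dense polymorphism may make failures recur. A monomorphic result also means less if few trees were tested or they were distant from the discovery population.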